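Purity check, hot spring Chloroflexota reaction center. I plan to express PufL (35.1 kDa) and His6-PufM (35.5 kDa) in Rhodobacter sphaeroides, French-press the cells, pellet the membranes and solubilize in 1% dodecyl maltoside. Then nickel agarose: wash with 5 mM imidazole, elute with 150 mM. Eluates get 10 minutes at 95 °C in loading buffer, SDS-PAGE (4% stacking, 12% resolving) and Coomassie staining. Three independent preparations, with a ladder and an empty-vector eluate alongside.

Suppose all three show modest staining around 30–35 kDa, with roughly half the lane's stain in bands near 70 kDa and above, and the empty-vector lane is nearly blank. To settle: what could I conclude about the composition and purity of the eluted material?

Let's start with what boiling in SDS assumes. It suits soluble proteins, which unfold and stay apart as detergent-coated chains. Here we have two very hydrophobic subunits with about five transmembrane helices each. At 95 °C such chains readily form SDS-resistant aggregates, and ten minutes could easily shift half the material. A thermophilic origin won't protect them once they unfold.

So we draw LL, MM and LM, all nominally near 70 kDa, with larger aggregates above. Could those bands be host contaminants instead? A 5 mM wash is mild, but independent nickel binders should also appear in the empty-vector lane, which is nearly blank. Partners carried along by our protein remain possible, though less likely at that abundance.

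Now we look at the lower region. The subunits differ by only 0.4 kDa and can migrate anomalously, so staining there doesn't establish that both are present.

Our likeliest reading is mostly Puf protein, aggregated during sample preparation. We can't infer 50% purity, a native dimer or 1:1 stoichiometry. We should rerun the same eluates after about 30 minutes in reducing SDS buffer at room temperature, beside boiled aliquots. If heating is responsible, the upper bands will fade and the monomers strengthen. An anti-His blot and mass spectrometry can then identify any remaining bands and confirm PufL.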